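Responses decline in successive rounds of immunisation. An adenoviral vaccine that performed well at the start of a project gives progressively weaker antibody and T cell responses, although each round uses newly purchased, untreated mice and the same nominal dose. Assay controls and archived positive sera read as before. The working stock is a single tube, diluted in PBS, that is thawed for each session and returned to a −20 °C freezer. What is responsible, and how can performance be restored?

The vector is almost certainly losing infectivity through repeated freezing and thawing. PBS acidifies as it freezes and offers no cryoprotection, and −20 °C is too warm for storage this way.

1. Retire the tube, keeping some for comparison with untouched master stock by hexon staining or TCID50 on HEK293 cells. A260 and qPCR also count inactive particles, so they can miss the loss.
2. Replace it from the master, or grow and purify a fresh batch if that has also declined.
3. Store single-use aliquots at −80 °C in A195 or Tris buffer with salt, magnesium and 10% glycerol.
4. Dilute just before dosing, keep on ice and discard leftovers.

Confirm recovery in about five mice at the original infectious dose, and repeat any key comparisons from the later rounds, which were probably underdosed.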